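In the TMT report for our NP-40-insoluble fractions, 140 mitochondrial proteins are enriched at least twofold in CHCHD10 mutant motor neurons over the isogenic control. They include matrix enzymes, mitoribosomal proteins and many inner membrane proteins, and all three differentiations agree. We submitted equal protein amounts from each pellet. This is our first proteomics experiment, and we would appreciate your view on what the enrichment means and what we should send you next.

Your result most likely reflects a broad loss of mitochondrial protein solubility, and agreement across three differentiations is encouraging. However, the mutant neurons could simply contain more mitochondria, or their mitochondria could extract less completely in NP-40, especially the inner membrane proteins. Equal pellet loading also shows only relative composition, hiding differences in total insoluble protein.

Please send the full protein table with channel intensities, peptide counts and adjusted p-values, plus the normalization method, lysis protocol (including any sonication) and pellet yields.

Next, sonicate half of each lysate before spinning (try eight 5-second pulses on ice), since detergent alone can leave easily dispersed membrane proteins in the pellet. From both halves, blot input, supernatant and pellet by equal cell equivalents for two or three hits spanning matrix and inner membrane, CHCHD10, VDAC and TOMM20. Pellet shifts that survive sonication with unchanged input support aggregation. Released hits could be loosely aggregated or poorly extracted. Higher inputs suggest greater abundance, while everything shifting together suggests incomplete extraction, so retry with more buffer per cell. Save any unfractionated lysate for matching TMT.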